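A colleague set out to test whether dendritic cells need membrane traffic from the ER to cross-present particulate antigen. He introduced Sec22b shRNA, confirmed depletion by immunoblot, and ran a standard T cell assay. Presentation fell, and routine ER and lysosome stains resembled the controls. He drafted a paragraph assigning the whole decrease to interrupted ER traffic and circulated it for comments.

Most people would begin with the same organelle survey and find it reassuring. However, those stains can remain normal while Sec22b shRNA virtually abolishes storage endosomes, identified by insulin-regulated aminopeptidase (IRAP) and syntaxin 6. Cells lacking only IRAP already have rapidly maturing phagosomes and poor cross-presentation. His paragraph may therefore overstate the ER contribution by an unknown margin.

He should repeat the imaging with Sec22b and both markers, collecting at least ten unsaturated planes under settings shared with non-targeting cells. The essential analysis is to outline each cell and relate its mean IRAP and syntaxin 6 signals to its remaining Sec22b. A joint decline indicates compartment loss, whereas normal levels make this concern unlikely.

Because some syntaxin 6 resides at the Golgi, he should also calculate integrated density divided by area outside and inside that region on sum projections. Comparing the outside-to-inside ratio between conditions helps distinguish redistribution from overall depletion.

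Missing endosomes would not establish causation, and the supporting evidence is limited to one hairpin in mouse cells. He should confirm by rescue or knockout before naming a mechanism.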